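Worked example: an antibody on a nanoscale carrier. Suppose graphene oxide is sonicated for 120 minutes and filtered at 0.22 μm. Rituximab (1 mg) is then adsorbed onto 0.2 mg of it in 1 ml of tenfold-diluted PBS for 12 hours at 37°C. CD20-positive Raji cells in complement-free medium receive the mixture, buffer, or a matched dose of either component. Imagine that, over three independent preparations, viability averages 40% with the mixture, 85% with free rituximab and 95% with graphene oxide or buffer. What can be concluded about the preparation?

Without complement or effector cells, rituximab has only its weak direct action, which fits the 85% viability. Graphene oxide alone matches buffer, so it has no detectable effect at this dose. If the two acted independently, viability should stay near 85%, yet the mixture gives 40%, a loss of 55 percentage points from buffer compared with 10 for free antibody.

With five times as much antibody as carrier by mass, some rituximab may remain unbound. Could that account for the difference? It cannot, because the free-antibody control contains the same total dose and does little. Incomplete adsorption would only mean that the bound portion achieves the extra effect with less antibody.

A likely explanation is that each sheet displays many antibodies and clusters CD20, which promotes direct cell death, although viability alone does not establish that mechanism. The conclusion is that combining rituximab with graphene oxide gives a preparation with substantial complement-independent activity against Raji cells, well beyond that of either component or their summed effects.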